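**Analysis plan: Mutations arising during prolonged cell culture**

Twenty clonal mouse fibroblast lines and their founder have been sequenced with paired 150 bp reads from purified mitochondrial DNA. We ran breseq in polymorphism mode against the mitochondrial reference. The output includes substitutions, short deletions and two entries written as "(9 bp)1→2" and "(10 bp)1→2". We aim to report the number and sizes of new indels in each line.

Both duplications will be scored at face value, as small insertions of 9 and 10 bp. In microbes with active insertion sequences, such calls can stand for a whole element reported only by its duplicated target, and would need checking by reads or flanking PCR. Mouse mitochondrial DNA has no such elements, so that concern does not apply. After standard quality filtering and removal of founder variants, we will count each indel once per line and tabulate its reported length and allele frequency.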